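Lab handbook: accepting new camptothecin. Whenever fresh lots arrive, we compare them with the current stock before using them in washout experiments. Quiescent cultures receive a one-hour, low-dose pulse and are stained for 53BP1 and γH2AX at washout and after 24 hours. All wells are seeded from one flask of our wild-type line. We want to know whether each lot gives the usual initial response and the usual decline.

Use ordinary foci counts for this job. They become unreliable for ranking when different genotypes mark their breaks unequally, so that a mutant loses both signals with its DNA still broken. Such comparisons need neutral comets on every line. Here every well comes from one wild-type flask and receives the same compound, so there is no genotype difference to distort the comparison.

1. Seed and arrest all wells together. Replicating cells respond much more strongly to camptothecin, so uneven arrest could look like a difference between lots.
2. Dilute each lot to the same nominal concentration, and include the current stock and a matched vehicle. These provide the reference response and the background.
3. Treat for one hour and wash all wells identically, because leftover drug continues to cause damage.
4. Fix one set at washout and another after 24 hours without serum. The first shows the size of the response, and the second shows its decline.
5. Stain the sets together and image coded samples at fixed settings, so that handling and expectation do not favor a lot. Check that foci are separate enough to count, and record dying cells separately.
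6. At each time, subtract the vehicle mean foci per nucleus from the treated mean. Divide the 24-hour excess by the washout excess to obtain the fraction of foci remaining, which allows for differences in the starting response.
7. Repeat on three separate occasions with fresh dilutions, since nuclei in one well are not independent replicates.
8. Accept a lot if both its initial excess and its remaining fraction lie within the current stock's normal range. Otherwise, remake the solution and retest before rejecting it, because preparation errors are common.

Enter the values in the reagent log as foci induction and clearance. No physical break assay is needed to release the lot.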